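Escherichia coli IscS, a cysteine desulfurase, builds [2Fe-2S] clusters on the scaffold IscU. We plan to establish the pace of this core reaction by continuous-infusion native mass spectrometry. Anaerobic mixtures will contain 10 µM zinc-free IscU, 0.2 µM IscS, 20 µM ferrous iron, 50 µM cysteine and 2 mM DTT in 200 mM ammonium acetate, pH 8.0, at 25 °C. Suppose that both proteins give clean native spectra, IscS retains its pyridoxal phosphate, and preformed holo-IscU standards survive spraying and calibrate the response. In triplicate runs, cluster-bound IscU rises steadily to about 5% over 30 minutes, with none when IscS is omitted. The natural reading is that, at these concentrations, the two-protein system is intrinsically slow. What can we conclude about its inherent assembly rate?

Let's put a number on it first. Five percent of 10 µM is 0.5 µM cluster, or 1 µM sulfur, so each IscS delivers about five sulfurs into product in half an hour. That is slow, but it consumes little of the iron or cysteine, and the steady rise argues against either running out. Zinc isn't blocking the scaffold, the cofactor is present, and the omission control ties the product to IscS.

Could we be losing clusters in the spray? The holo-IscU standards survive and calibrate the response, so I'm inclined to believe the 5%. But those standards were already assembled. They tell us that we can see finished clusters, without telling us whether clusters form normally under these conditions.

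And the conditions were chosen for the spectrometer. Ammonium acetate works for native spectra because it evaporates and generally preserves folds and complexes. Here we also need it to support chemistry involving loosely bound iron, thiolates and persulfide transfer. At 200 mM, acetate is in ten-thousandfold excess over iron, so even weak coordination can change the iron species available. At pH 8 we also have roughly 10 mM free ammonia, and ammonium has replaced the usual salts. Any of this might alter iron loading or the productive IscS–IscU interaction while leaving clean spectra and bound pyridoxal phosphate. I don't know that it does, but every replicate and control shares that medium, so none would expose it.

What would separate a slow enzyme system from an unfavourable medium? We would need the same reaction in another buffer, at the same concentrations, pH and temperature. Similar rates would support your reading, while faster assembly would overturn it.

For now, we can conclude only that net assembly is about 0.017 µM per minute under these infusion conditions, and the inherent rate remains undetermined. I'd run matched anaerobic reactions in ammonium acetate and in HEPES with KCl, rapidly desalting timed aliquots for the same readout, with holo-IscU carried through to correct for recovery, before calling the system intrinsically slow.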